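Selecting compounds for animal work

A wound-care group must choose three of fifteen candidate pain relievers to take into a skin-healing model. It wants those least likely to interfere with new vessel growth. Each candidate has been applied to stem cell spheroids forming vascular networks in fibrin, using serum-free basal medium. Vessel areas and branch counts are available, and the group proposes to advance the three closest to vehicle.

The shortlist needs a second medium first. Added VEGF and FGF2 shift network formation from assembly inside spheroids toward outward sprouting, with little change in final amount. A candidate that spares vessels in one condition can abolish them in the other. Retest all fifteen with and without 50 ng/mL VEGF plus 20 ng/mL FGF2, pairing conditions on each plate and comparing each with its own vehicle. Favor candidates that preserve vessels in both. Evidence across cell lines is limited, so first verify that yours forms networks in both media.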